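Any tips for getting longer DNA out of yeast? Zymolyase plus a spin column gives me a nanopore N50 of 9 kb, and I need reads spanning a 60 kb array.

Drop the spin column, which is probably what's shearing your DNA. I'd keep the Zymolyase and switch to gentle lysis and precipitation:

- Spheroplast about 50 mL of late log culture in 1 M sorbitol with EDTA and a reducing agent, for 30 to 60 minutes at 30 °C.
- Lyse in Tris, 50 mM EDTA and 1% SDS with proteinase K at 50 °C for one to two hours, and include an RNase A treatment.
- Extract with phenol-chloroform by slow rotation, then chloroform. Add salt and ethanol, spool the DNA, and wash in 70% ethanol.
- Dissolve overnight or longer without overdrying. Use wide-bore tips, and never vortex or freeze it.

Deplete short fragments with a Short Read Eliminator kit, then make a ligation library without shearing, using Long Fragment Buffer. An N50 of 30 to 50 kb is realistic. You need reads of 70 kb or so to anchor both flanks, so expect only a minority to span, and wash and reload the flow cell when output drops.

If you'd rather avoid phenol, the Monarch HMW kit or a Qiagen Genomic-tip works well. If spanning reads remain scarce, use the ultra-long sequencing kit, or size the array on a pulsed-field gel after cutting just outside it.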